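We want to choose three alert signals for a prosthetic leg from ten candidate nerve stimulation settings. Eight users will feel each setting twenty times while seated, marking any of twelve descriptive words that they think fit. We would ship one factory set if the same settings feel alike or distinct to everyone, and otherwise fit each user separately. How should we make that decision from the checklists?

Your decision concerns relations among stimuli, but your measurements pass through each person's choice of names. People can draw identical boundaries and name the regions differently, so a comparison of names confounds vocabulary with perception.

Two settings might be "thump" and "buzz" to one user, and "pulse" and "prickle" to the next. They would make good alerts for both, but word-by-word correlations would suggest little agreement and push you towards needless individual fitting. Correcting for how often each word is used leaves those contrasts on different words.

Base the decision on distances calculated within each user. Tabulate word proportions for each setting, dropping trials with no sensation. Reduce each user's table to the principal components explaining 95% of its variance, with columns centred and unscaled. Find the 45 unique Euclidean distances between settings, and correlate these lists between users. Plot the matrices too, since one sharp split can produce high agreement while supporting only two alerts, and recalculate within any clusters. If agreement holds, divide each matrix by its maximum, average them, and pick three widely separated settings, confirming that they are also far apart in every user's own matrix.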